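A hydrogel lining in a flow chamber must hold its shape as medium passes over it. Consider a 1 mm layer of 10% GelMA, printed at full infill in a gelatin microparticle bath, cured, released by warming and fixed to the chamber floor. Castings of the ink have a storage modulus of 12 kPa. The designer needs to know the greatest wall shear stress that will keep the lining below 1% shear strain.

For a mainly elastic layer, the allowable stress is approximately G′ multiplied by the allowable strain. The choice of G′ dominates the answer. The cast value permits 120 Pa, and a threefold allowance for dilution and porosity permits 40 Pa. Both are likely to be far too generous, because GelMA printed in this kind of bath can lose well over nine tenths of its cast stiffness. The probable explanation is that bath particles become embedded and leave pores on melting. Full infill specifies the nozzle's path and cannot prevent this.

1. Make a provisional estimate by dividing cast G′ by 15–20. Here that gives 600–800 Pa and a stress limit near 6–8 Pa. Treat this as an order of magnitude, allowing for a still softer lining.
2. Prepare about three independent print batches, with castings from the same ink. Log extrusion pressure, since unsteady flow may add variation.
3. Remove the bath and cut 8 mm punches. Test both groups between sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s.
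4. Soak spare samples for a day at 37 °C in the perfusion medium, then divide wet mass by freeze-dried mass. Phosphate-buffered saline can exaggerate this ratio. Swelling about twice that of castings is consistent with severe softening, but do not derive a modulus by concentration-squared scaling, which would predict only a fourfold drop.
5. Recalculate the stress limit from the printed G′, choosing a margin that covers the spread among print batches.
6. Repeat the measurement during culture if the lining contains cells, and whenever the supplier, lot or bath changes.

The planning factor has limited support, confined to thin, pneumatically printed slabs of highly functionalized GelMA. It should not be carried over to other inks or baths, and the final pump setting should rest on the measured lining.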